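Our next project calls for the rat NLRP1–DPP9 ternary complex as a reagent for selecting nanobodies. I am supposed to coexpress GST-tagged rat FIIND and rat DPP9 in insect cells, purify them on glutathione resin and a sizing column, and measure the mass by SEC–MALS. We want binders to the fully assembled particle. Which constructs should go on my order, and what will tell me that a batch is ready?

The human proteins offer a warning. Human FIIND M1184V made with DPP9 in Sf9 cells copurifies with it, but SEC–MALS finds essentially just DPP9 dimer. Despite self-cleavage, too little free UPA is available, and supplying it separately produces a stable complex. Whether rat proteins need this is unsettled, and even the human findings vary among laboratories. Extra UPA is my starting point, with a control.

I will locate the rat autocleavage site by alignment and fuse SUMO directly to the first UPA residue, so that cellular proteases expose the native N-terminus. That goes into Sf9 cells with TEV-cleavable GST–FIIND and DPP9. A small companion culture will lack SUMO–UPA.

Both preparations get GST capture, TEV cleavage and gel filtration, followed by reinjection for SEC–MALS, because a shared elution peak cannot prove assembly. Calculating from the rat sequences, I want the mass of a DPP9 dimer plus one FIIND and one UPA, roughly 50 kDa above the dimer alone.

Unless the companion also reaches that mass and I confirm its components, every selection batch will include SUMO–UPA.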